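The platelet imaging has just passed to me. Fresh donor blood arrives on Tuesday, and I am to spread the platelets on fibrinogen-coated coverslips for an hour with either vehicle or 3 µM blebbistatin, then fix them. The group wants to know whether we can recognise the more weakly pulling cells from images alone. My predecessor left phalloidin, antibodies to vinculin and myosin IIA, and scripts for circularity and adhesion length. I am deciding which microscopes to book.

I need STED and STORM. A platelet can lose about half its force and still look normal, so those scripts only provide controls. The signal should lie in looser packing. On STED images I will integrate background-subtracted phalloidin profiles across bundles, divide by width, and measure median myosin IIA cluster brightness, anticipating lower values for both. On separate STORM coverslips, DBSCAN should reveal enlarged vinculin clusters with fewer localisations per unit area. Both conditions get identical staining and settings. This rests on little evidence, so I will cross-check with micropost arrays.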